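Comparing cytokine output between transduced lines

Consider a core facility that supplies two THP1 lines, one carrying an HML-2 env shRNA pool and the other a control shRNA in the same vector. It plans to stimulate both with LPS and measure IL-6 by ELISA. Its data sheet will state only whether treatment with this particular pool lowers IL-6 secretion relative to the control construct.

The controls an experiment needs depend on the claim it will support. A claim that HML-2 itself promotes IL-6 secretion would require measurements of other expressed retrovirus families, because at least one env pool lowers untargeted families in THP1 cells despite a clean sequence search. The facility's claim, however, concerns the pool as a treatment. Anything else the pool lowers is part of that treatment's effect, so the control shRNA comparison answers the question.

Plate equal numbers of viable cells from each line, matched for selection history and passage. Give both the same LPS dose for the same time, and include unstimulated wells. Collect the supernatants, dilute them into the range of the standard curve, and check viable cell numbers at harvest. Perform three biological replicates, averaging technical wells within each. Then calculate the ratio of IL-6 in pool-treated cells to that in controls, with a confidence interval.

The facility should proceed with its two-line comparison and enter that ratio on the data sheet as the effect of the shRNA pool.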